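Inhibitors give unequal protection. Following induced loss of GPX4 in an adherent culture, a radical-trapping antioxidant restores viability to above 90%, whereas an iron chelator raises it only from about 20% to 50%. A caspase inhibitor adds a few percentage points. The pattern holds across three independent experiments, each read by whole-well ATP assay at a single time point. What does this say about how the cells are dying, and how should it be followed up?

The cells are most likely dying by ferroptosis. Near-complete rescue by a radical trap after GPX4 loss implicates lipid peroxidation, and the marginal caspase inhibitor effect argues against much apoptosis. Weaker protection by a chelator is common and does not by itself imply a second pathway. Chelation may be slow or incomplete, and iron starvation lowers proliferation and ATP, so this assay can understate survival.

The follow-up should run in this order:

1. Test the chelator in uninduced cells and normalize each treatment to its own drug-only control. If chelation alone halves the signal, the rescue is actually nearly complete.
2. Count deaths directly by time-lapse imaging with DRAQ7 or SYTOX Green, which separates growth arrest, delayed death and lasting protection.
3. Vary chelator dose and timing, for example 25 to 100 µM fresh deferoxamine for 2 or 16 hours beforehand. Compare a faster-entering chelator, such as 100 µM 2,2'-bipyridyl. If GPX4 is degraded abruptly in only some cells, poorly permeable deferoxamine may protect just their neighbors, even with hours of pretreatment. This may vary between systems, so check by scoring the two groups separately.
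4. Measure lipid oxidation with C11-BODIPY before cells rupture, expecting both protective drugs to suppress it. Confirm by blot that neither prevents GPX4 loss.

If substantial death persists despite effective chelation, test whether iron loading accelerates it and ACSL4 knockout suppresses it. A second death pathway is worth pursuing mainly if some death also escapes the radical trap.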